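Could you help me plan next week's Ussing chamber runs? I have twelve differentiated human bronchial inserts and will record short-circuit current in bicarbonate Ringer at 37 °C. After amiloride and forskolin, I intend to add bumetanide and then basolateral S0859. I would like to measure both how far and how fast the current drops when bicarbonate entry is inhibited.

The late plateau should tell you how far. How fast is harder, because S0859 first produces a small upward transient that distorts fits begun at addition. It resists CFTR block and is inhibited by CaCCinh-A01, implicating calcium-activated chloride channels, although the evidence is limited.

1. Spend your first inserts on amiloride, CFTRinh-172, forskolin, bumetanide and then S0859 or vehicle. Time the transient and see where it settles.

2. Try apical CaCCinh-A01 at the lowest effective exposure. Keep it only if the transient disappears and forskolin-stimulated current is unharmed.

3. Run your planned sequence, adding S0859 on a stable plateau and CFTRinh-172 last to set zero.

4. Fit I(t) = I∞ + A·exp(−t/τ), a plateau plus a decaying term. Start after mixing if suppression worked, or else after the transient. Subtracting the baseline-corrected control is an option only if it recovers to baseline, because S0859 can lower current without CFTR.

5. These steps are unvalidated for kinetics, so check that later windows give the same apparent τ. If the transient hides most of the fall, report just the plateau.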